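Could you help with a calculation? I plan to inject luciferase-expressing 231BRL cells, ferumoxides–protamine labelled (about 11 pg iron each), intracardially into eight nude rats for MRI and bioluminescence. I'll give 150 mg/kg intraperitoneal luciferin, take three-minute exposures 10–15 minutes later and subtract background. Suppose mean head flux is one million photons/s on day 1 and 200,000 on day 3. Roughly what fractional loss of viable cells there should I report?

The ratio is 200,000 over one million, or 0.2, so I need to ask whether light tracks living cells on both days. Luciferase needs luciferin, oxygen and ATP, which means dead cells and iron left in macrophages contribute essentially nothing. If no viable cells remained, I would expect only background, so a day 3 signal clearly above that indicates survivors.

Could the iron hide some light? It does absorb, but 11 pg is a tiny amount over a cell-sized path, it absorbs relatively weakly at the red wavelengths that escape the head, and it sits in endosomes apart from the cytosolic enzyme. Any constant attenuation also cancels in the ratio. To mimic this decline with no cell loss, suppression would have to become five times stronger in two days, whereas the iron per cell can only stay similar or fall. Dilution would, if anything, slightly brighten the survivors.

I also wonder whether the light per cell could change through substrate delivery. Intraperitoneal uptake varies, and cells leaving brain capillaries may have less access to luciferin. But luciferin does reach the brain, many cells will still be in or beside vessels this early, and your dose and timing are matched. A consistent fivefold drop across eight rats from that alone seems unlikely, while heavy early death of arrested cells is expected. Even if output per cell fell by a quarter, the inferred loss would still be about 73%.

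I would report a net loss of roughly 80% of viable cells in the head between days 1 and 3, as estimated by bioluminescence. It is a net figure because any division offsets some deaths, and it applies to the head because that region includes skull and other tissues as well as brain.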